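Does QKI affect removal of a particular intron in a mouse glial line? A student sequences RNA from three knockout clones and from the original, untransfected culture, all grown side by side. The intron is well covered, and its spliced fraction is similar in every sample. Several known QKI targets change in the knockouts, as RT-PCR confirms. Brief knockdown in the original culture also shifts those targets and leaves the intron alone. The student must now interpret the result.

**1. What would a hasty verdict of "inconclusive" get wrong?**

It would discard an informative negative over a weakness that this design lacks. That weakness arises when the reference is a clone taken through Cas9 selection, which may express only a small share of the usual protein. Losing that remainder may alter only the most sensitive RNAs, leaving the normal role untested.

**2. Which fact settles the matter here?**

The reference is the untransfected parental culture, so it has the parental amount of QKI by definition. If f(x) is the spliced fraction at protein level x, the student has measured f(parental) − f(0), which is exactly the contrast wanted. The known targets demonstrate a working assay, and the brief knockdown makes long-term compensation an unlikely explanation.

**3. How should the student proceed?**

The standard comparison is enough. The student should compute spliced/(spliced + unspliced) per sample, because raw junction counts also track transcript abundance, and give the difference with its uncertainty. The report can say that QKI has little influence on this intron under these growth conditions.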